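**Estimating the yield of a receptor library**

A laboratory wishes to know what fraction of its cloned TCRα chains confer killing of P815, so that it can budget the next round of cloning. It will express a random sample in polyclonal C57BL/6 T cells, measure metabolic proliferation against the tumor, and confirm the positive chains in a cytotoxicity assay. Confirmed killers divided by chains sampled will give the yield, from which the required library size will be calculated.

This estimate will be about half the true yield, or possibly less, and the cloning budget will be correspondingly inflated. Many chains that confer P815 killing give no significant metabolic response to that tumor. Confirming the positives removes false hits but cannot restore chains already discarded.

The missed chains do respond to splenocytes of the tumor's haplotype. Each chain should therefore be cultured for 72 hours with mitomycin-treated H-2d splenocytes and, separately, with mitomycin-treated P815. Both are needed because splenocytes can also leave a killer undetected. Advance a chain when either response significantly exceeds its own background and the allogeneic responses of untransduced and vector-only cells. Count it as a killer only if it kills untreated P815 above those controls and spares a syngeneic tumor.

The working yield is the number of confirmed killers from either assay, each counted once, divided by the number sampled. It is a lower bound, since chains failing both may still kill. Divide the number of killers wanted by this yield to set the library size, and use both stimulators on the new library.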